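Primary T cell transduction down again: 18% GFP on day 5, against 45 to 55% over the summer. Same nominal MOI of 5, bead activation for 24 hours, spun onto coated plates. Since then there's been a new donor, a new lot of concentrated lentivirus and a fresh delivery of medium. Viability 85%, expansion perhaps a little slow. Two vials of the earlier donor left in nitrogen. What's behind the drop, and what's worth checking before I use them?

My best bet is the new virus lot, with the donor a close second. A nominal MOI of 5 is only comparable if both lots were titered the same way, and a titer based on p24 or RNA can greatly overstate infectious units. Keep the earlier donor's vials frozen until you have checked the following.

- Titer the new lot by serial dilution on Jurkat or 293T cells, alongside the old lot if any remains. Read GFP at 72 hours and calculate from wells with about 2 to 20% positive cells. If it is threefold or so weaker, that could explain the whole drop, so adjust the dose or replace the lot.
- Check activation in the new donor by staining CD25 and CD69 at 24 hours. Slow expansion would fit a sluggish response, which reduces entry of VSV-G vectors because their receptor rises with activation. If staining is weak, confirm the bead ratio, typically 1:1 to 3:1, and try transducing at 48 hours.
- Confirm that the new medium has the same formulation, serum and supplements, and add fresh IL-2 at your usual concentration. Medium is the least likely of the three, but becomes more suspect if several donors grow slowly. Compare it with an old or borrowed bottle.

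The most informative next run uses the new donor at MOIs of 5, 15 and 30, transduced at 24 and 48 hours, with an untransduced control and old virus if available. A 96-well plate keeps virus use small. Good results with old virus implicate the new lot, while improvement at 48 hours points to activation.

If the titer and activation look normal but GFP stays low, thaw one earlier vial and run both donors side by side with the same virus, medium and freshly coated plates. Recovery to around 50% in the earlier donor alone identifies a donor effect. If both are low, return to the virus and shared reagents before touching the last vial.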